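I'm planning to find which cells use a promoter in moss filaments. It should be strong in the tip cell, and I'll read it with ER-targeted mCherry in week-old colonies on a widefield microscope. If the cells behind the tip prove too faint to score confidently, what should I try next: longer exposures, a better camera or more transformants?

Each of those would help you detect a long-lived protein, without telling you where it came from. A label that keeps shining after it moves records its travels as well as its origin. In worms, a fluorescent probe for surface receptors accompanies them into the cell, where it probably supplies much of the supposed surface signal.

Your tip cell could similarly be supplying the cells behind it, so better detection might just lengthen a false expression domain. In Arabidopsis roots, ER-targeted mCherry can produce a free form that moves through plasmodesmata. Moss has these channels too, though I can only suspect the same behaviour.

Go to a confocal next. Expose for the faint cells and take thin sections through their nuclei. Fluorescence throughout nucleus and cytoplasm, weakening away from the tip, would suggest import. An ER network around a dark nucleus would support expression, though it could be inherited from the dividing tip cell. Check the resulting boundary by RNA in situ hybridization.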